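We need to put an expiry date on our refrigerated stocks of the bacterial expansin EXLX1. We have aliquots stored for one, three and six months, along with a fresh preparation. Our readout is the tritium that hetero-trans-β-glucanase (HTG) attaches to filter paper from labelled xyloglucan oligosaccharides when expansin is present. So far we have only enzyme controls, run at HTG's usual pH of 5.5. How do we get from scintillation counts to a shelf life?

Begin with where the counts come from. Washed paper carries background B, measured with inactive HTG. Active HTG grafts on an additional amount G, so paper given buffer reads C0 = B + G. Expansin multiplies the grafting by a factor R, giving C1 = B + RG. Therefore:

R = (C1 − B) / (C0 − B).

Dead expansin gives R = 1, so all information about ageing lies in R − 1. HTG's optimum maximises G, but G cancels. At pH 5.5, even fresh expansin gives R near 1, making good and spoiled stocks look alike. Stimulation is strongest at pH 4.5 and moderate at 6–6.8, for unknown reasons.

1. Compare fresh expansin with buffer at pH 4.5, 5.5, 6 and 6.8. Keep the pH with the largest reproducible R and counts well above B, probably 4.5.
2. Include bovine serum albumin (BSA) throughout. It appears to stop HTG becoming immobilised on cellulose. Without it, even dead expansin might raise R simply by being protein.
3. In triplicate, wet 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline, with or without 400–800 ng of expansin. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Phosphate shifts the pH, so adjust the succinate beforehand using a mock mixture.
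4. Incubate sealed for 24 hours at 22°C and stop with 30% formic acid.
5. Wash in 6 M NaOH for 12 hours at 20°C, then one hour at 100°C, using resistant vessels and face protection. Rinse in running water overnight and count.
6. Because R need not be linear in dose, run fresh dilutions alongside. Remaining activity is the fresh dose giving the same R, divided by the stored dose used.
7. Set expiry at the last age before activity falls below your chosen limit.

Evidence for the effect is thin, and this use needs validation. Check that known mixtures of fresh and inactivated expansin read correctly.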